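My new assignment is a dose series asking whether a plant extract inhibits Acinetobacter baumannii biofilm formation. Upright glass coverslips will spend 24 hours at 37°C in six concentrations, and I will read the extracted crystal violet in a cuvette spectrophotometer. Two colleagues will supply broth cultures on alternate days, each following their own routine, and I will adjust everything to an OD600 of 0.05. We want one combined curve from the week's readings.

A biofilm reading partly reflects how the cells lived before dilution. In this species, a starter left still produces much more biomass on glass at 24 hours than a shaken one at the same starting OD. Reading in cuvettes changes none of that. If one colleague shakes and the other does not, I could mistake their habits for a dose effect. If both shake, I lose signal range.

I will therefore ask both for a fresh colony grown in low-salt LB for 24 hours at 37°C without agitation, in the same vessel type and volume. I will mix at harvest and dilute immediately, using starter volume = 0.05 × final volume / measured OD. There will be no refresher culture on the shaker. Each starter will supply all six doses and its own solvent control.

Quorum signals building up in still broth probably explain the effect, though that has not been tested directly. Its size is also uncertain. Beforehand, I will run three independent starters each way, divide blank-corrected static by shaken signal, and check that scatter is small beside the inhibition I care about.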